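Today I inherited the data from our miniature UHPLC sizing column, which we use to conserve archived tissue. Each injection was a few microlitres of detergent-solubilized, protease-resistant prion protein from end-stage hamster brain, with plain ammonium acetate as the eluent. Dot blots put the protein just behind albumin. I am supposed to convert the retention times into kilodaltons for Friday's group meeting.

First I'll sediment the load and peak through velocity gradients beside monomer and size standards, reporting that bound if it contradicts retention. Without detergent in the eluent, large prions apparently stick to columns until the sample's micelles free them near albumin. Micelles can swamp light scattering too. End-stage material like mine is mostly multimeric, at hundreds of kilodaltons to megadaltons depending on who measures it, whereas early-infection or freshly amplified samples can be mainly small oligomers. Findings vary between labs, so I must check whether ours stays near the top.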